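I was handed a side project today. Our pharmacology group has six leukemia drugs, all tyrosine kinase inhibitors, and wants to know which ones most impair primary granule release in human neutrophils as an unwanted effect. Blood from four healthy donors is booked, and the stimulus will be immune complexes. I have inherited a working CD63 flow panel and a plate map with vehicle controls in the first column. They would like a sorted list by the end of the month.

I should sort these drugs by secreted myeloperoxidase (MPO) and give each its own unstimulated wells. CD63 rides on vesicles besides primary granules, so a drug could shut off secretion and still leave around half the staining. Another, hitting a different pathway, might suppress both. On flow alone I could wrongly call the first one gentler.

The plate map needs redrawing too. If a drug lowers resting CD63, subtracting the vehicle baseline will exaggerate its effect.

I'll pilot the immune complexes first, since the MPO window may be just twofold. Then I'll run matched well pairs, spin them cold, take the supernatants for ELISA, and stain the intact cells for CD63 and viability. Any dose that kills cells is out, because leakage would look like secretion.

Per donor and readout, I'll divide each drug's stimulated-minus-resting difference by the vehicle's, subtract that from one, and multiply by 100. Average MPO inhibition sets the order, with CD63 in the next column.

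These concerns rest on limited mouse work, and short drug exposures may barely shift baselines. My own paired wells will tell me.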